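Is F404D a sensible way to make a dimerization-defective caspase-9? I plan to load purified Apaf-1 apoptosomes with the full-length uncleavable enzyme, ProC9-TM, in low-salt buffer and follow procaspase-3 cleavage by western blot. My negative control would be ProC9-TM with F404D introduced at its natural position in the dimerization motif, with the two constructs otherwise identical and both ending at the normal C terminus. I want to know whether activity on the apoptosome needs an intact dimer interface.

Yes, that is the right construct. In the enzyme's own motif, F404D disrupts self-association and abolishes activity, which is what you need from a dimerization-defective control.

The substitution causes trouble in a different design, where an extra copy of the motif is fused to the C terminus as an inhibitor. You might expect F404D to make that copy harmless, but the mutant tail still shuts down ProC9-TM on apoptosomes completely. The control for that experiment is a scrambled tail with the same residues and linker, checked against unfused enzyme in the same assay.

Both of your proteins end at the normal C terminus, so there is no tethered copy that could inhibit. You are changing the interface itself and asking what the enzyme can do without it.

Run the parent and the mutant side by side at equal concentrations, with the same apoptosome preparation and buffer. Expect the parent to cleave procaspase-3 and the mutant to leave it intact. Go ahead with F404D as planned.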